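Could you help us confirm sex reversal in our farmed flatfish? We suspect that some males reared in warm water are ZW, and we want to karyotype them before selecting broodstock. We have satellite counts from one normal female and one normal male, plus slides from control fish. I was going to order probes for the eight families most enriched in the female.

First secure a reliable marker. Your leading family could reflect autosomal variation, however large its excess, and would then misclassify males. Enrichment also overlooks W blocks masked by autosomal copies and repeats positioned differently on Z and W.

Spend four probes on very abundant and moderately abundant tandem families, ignoring enrichment. Spend four on normalized female/male ratios ≥ 2 or < 0.75, commonest first, keeping rare strongly female-biased or female-only families as potential W-specific probes. Establish consistent chromosome patterns in several controls per sex before diagnosing any warm-reared male.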